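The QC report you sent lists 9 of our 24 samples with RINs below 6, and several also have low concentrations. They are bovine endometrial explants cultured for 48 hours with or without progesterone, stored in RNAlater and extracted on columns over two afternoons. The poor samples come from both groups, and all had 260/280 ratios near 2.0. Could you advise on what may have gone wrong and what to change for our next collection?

My best bet is that some explants deteriorated during culture, which would lower both integrity and yield in either group. A 260/280 near 2.0 indicates purity, and degraded RNA gives it too.

1. Thick explants develop hypoxic centres over 48 hours. Cut them 1 to 2 mm thick, culture in shallow medium or on inserts, and change medium daily. Transport tracts chilled and start cultures promptly.
2. RNAlater may have penetrated too slowly. Submerge tissue immediately in ten volumes and hold overnight at 4°C before freezing, or snap freeze instead.
3. Fibrous tissue may have homogenised poorly or overloaded the columns. Blot off RNAlater and immediately bead mill no more than 20 mg in lysis buffer with reducing agent, working in small batches.

First, sort the RINs by cow, extraction afternoon and processing order. Clustering by cow suggests starting tissue quality, while clustering by afternoon or order suggests extraction. Re-extract any leftover tissue from poor samples, since improvement would confirm an extraction problem.

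Before the next full collection, compare pieces at 0, 24 and 48 hours by RIN and histology. If even thin pieces decline, shorten the culture to 24 hours.

The current samples may still suit qPCR with short amplicons, or sequencing with rRNA depletion if DV200 is above about 50%, with RIN as a covariate.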